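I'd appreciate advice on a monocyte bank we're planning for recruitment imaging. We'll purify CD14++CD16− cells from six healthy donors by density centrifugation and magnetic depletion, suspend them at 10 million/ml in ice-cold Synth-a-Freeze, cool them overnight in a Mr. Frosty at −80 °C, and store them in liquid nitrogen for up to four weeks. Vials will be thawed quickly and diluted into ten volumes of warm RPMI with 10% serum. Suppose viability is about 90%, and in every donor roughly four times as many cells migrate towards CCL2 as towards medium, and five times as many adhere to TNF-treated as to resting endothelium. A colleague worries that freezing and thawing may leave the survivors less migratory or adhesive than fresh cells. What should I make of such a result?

The telling detail is that both functional responses were measured in thawed cells, each against its own unstimulated control. Viability of 90% would not answer your colleague by itself, since a living monocyte can still respond poorly. However, fourfold migration towards CCL2 requires working chemokine receptors and motility, and fivefold adhesion to TNF-treated endothelium requires adhesion molecules that can engage the activated surface. If freezing had disabled the cells, or left them indiscriminately sticky, those ratios would collapse towards one. Instead, you have strong responses in all six donors.

Fresh cells might give somewhat higher absolute counts, and you would need a paired comparison to claim that the two are identical. A modest reduction would not defeat the purpose of this bank, though, because the conditions you compare in imaging will all use cells frozen and thawed in the same way.

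I would take the result as good evidence that the banked monocytes retain the chemotactic and adhesive responses needed for recruitment imaging. Go ahead, keeping the interval between thawing and assay consistent.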